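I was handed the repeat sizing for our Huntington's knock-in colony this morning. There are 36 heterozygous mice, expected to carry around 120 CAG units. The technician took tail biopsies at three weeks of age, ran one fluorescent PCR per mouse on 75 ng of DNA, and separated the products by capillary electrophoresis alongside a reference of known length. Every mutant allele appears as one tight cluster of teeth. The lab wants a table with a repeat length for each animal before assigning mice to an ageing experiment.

Do I need more reactions before I put a number beside each mouse? I would if I were listing local peaks in the broad, expanded part of an old animal's brain trace. Those peaks shift and change height between PCRs, possibly because each arises from just a few templates that happened to amplify. I would then need several independent reactions per mouse and a record of which peaks came back.

These are tails from weanlings, though, and each gives one narrow cluster. Nearly all the mutant templates are about the same length, so it hardly matters which ones amplify. The teeth around the top are ordinary stutter. One PCR per mouse will do.

I will check the size standard and the no-template control, and make sure no signal is off scale. Next I will take the tallest tooth in each cluster and convert its size to repeat units against the reference. That value goes in the table as the inherited length. Only failed or unreadable samples need another run.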